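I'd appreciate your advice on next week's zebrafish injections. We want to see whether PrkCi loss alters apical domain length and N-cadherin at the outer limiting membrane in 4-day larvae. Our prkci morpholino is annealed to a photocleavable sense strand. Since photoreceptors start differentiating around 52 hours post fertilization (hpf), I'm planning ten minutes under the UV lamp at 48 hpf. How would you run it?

The most important change is to bring the lamp session forward to about 30 hpf. Activation then takes more than half off the apical fraction. From around 42 hpf onward it has little or no visible effect at 4 days. The support for that is thin and the explanation unknown, but normal N-cadherin after a 48 hpf exposure would tell you very little by itself.

Extend the UV to at least 20 minutes, as ten hasn't been shown to suffice. Leave some injected siblings unexposed to account for possible leakage.

The earlier start will cost about three rods in four, so count cells wherever you score junctions. Look for smaller apical domains in a properly layered retina with enough photoreceptors left. If nothing changes, stain for PrkCi before believing it.

If your question requires a late block, use 3 µM myristoylated PKCζ pseudosubstrate inhibitor from 50 hpf, with DMSO and non-myristoylated peptide controls. For knockdown of PrkCi itself, book the lamp for 30 hpf.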